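When you map a trait in a cross, offspring can inherit a tandem array's flanking markers without inheriting the parent's copy number. In Plasmodium falciparum, offspring with an amplified plasmepsin II/III haplotype range from one copy to several, often fewer than the parent. Extra copies further reduce piperaquine sensitivity in a piperaquine-resistant pfcrt background, yet a quantitative trait locus (QTL) scan can find pfcrt and miss the array. Relying on markers alone could make you dismiss a real effect.

Plasmepsin copy number also varies within a cloned culture, and whether offspring lose copies before, during or after meiosis is unknown. The mismatch between marker and dosage weakens the marker's signal and is a likely reason for a missing peak. However, a small scan can also miss a stable array whose effect is modest or depends on another locus. Testing copies directly within each genetic background helps either way.

Expect variable counts at plasmepsin II/III. Similar instability is not established for other arrays, but count copies anyway if you have sequence reads, since it costs little.

1. Estimate each offspring's copies by dividing read depth across the repeat unit by depth in single-copy flanks. Quantitative PCR is another option.

2. Plot copies by flanking haplotype. For a linear dosage effect, the marker retains a fraction f of the parental effect, where f is the difference in mean copies between offspring haplotype classes divided by the difference between parents. Required sample size scales roughly as 1/f², so retaining a third means about nine times as many offspring.

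3. Tabulate copies against genotype at the major QTL to spot sparse combinations, then estimate the dosage slope and confidence interval within each genotype. For plasmepsin II/III, this reveals associations that scans miss, though not in every combination of assay and background. Analyze assays separately, because the pfcrt background showing an association differs between readouts.

4. Compare marker and copies under the scan's model and genome-wide threshold. Blame the mismatch for a missing peak only if copies fit clearly better and pass where the marker fails. If both fail, the cause remains open.

One way to confirm an effect is to compare otherwise identical single-copy and multicopy clones in the responsive background, rechecking their counts during culture.

Markers remain sufficient for tracing ancestry, finding large-effect stable variants, or representing dosage when measured copies are constant within haplotypes and differ between them. When dosage is your question, measure copy number in every phenotyped offspring and test it directly within each genotype at the major QTL.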